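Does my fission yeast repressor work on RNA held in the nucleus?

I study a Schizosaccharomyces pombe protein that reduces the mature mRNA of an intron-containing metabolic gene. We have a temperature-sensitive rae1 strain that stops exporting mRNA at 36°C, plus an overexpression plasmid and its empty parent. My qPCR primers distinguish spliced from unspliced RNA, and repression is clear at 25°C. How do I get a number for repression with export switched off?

Best answer: The natural first move is to warm both transformants and divide one signal by the other. However, RNA stuck in the nucleus can be eaten by the nuclear exosome. If that drains the empty-vector sample, your protein will seem weak or inactive because there is hardly anything left to lower. Protect the retained RNA first.

Cross an rrp6 deletion into the rae1 strain and check that the double mutant grows well enough to use. Put both plasmids into it, each single mutant and wild type. Grow them under selection at 25°C to early log phase, save a starting sample, and move half to 36°C.

Let empty-vector cells set the harvest time. Try 15, 30, 60 and 120 minutes. Message exported before the shift declines roughly as 2^(−t/h), where t is elapsed time and h its half-life, so three half-lives leave about an eighth. Take the first point where most of it is gone and enough spliced RNA remains to measure a severalfold decrease. Waiting longer can cost you the signal, even without Rrp6.

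Assay each RNA form separately, within the quantitative range of the PCR, against a reference you have verified is stable, such as signal recognition particle RNA. Don't read their ratio as splicing efficiency, because both are subject to decay. With S as normalised spliced RNA, repression is 1 − S(overexpression)/S(empty vector) for one strain, temperature and time. Set that beside the starting value, since some repression predates the block.

This is borrowed from thin budding yeast evidence, and labs disagree on how well it holds, so test it in your cells. The deletion should lift the blocked control, your protein should bring it down again, and in situ hybridisation should show nuclear retention in the double mutant. A control that is plentiful without the deletion doesn't need it. One that stays near the detection limit may be losing RNA to another nuclease and cannot support a negative conclusion.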